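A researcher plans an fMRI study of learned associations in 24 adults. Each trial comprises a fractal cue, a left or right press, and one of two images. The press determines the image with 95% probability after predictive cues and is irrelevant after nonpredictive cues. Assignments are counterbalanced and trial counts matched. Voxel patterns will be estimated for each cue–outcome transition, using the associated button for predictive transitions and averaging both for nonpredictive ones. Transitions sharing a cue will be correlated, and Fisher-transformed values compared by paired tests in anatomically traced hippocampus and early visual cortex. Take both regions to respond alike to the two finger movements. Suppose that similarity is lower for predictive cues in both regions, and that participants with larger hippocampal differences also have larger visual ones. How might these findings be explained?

Pattern correlation grew up on comparisons between stimuli, such as object categories, where it quietly relies on the patterns having similar noise and no unequal nuisance content. I want to check whether these transitions have those properties.

My first worry is the button. The two predictive transitions involve different presses, whereas both nonpredictive transitions contain a mixture. In motor cortex, that alone could lower predictive similarity. But it requires left and right presses to evoke different patterns, and these regions are taken to respond alike, so there is no movement difference for averaging to remove. Nor does averaging buy a meaningful noise advantage, because with matched trial counts, the mean of two half-sized sets is about as reliable as one full set. Losing the 5% of unexpected outcomes would barely alter that.

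Otherwise, each pair shares one cue and differs in its outcome image, with assignments counterbalanced. What separates the conditions is therefore the learned relationship between action and outcome.

I am more cautious about the correlation across people. Someone who moves less or attends better could show larger differences in both regions. That cannot readily create the mean effect, but it could contribute appreciably to the correlation, so I would check it against head motion and pattern reliability.

My likeliest explanation is that learning has differentiated the predictive transitions. After a predictive cue, each press specifies its own outcome, so the hippocampus can represent two distinct cue–action–outcome sequences and visual cortex can carry a specific expectation for each. After a nonpredictive cue, both images remain possible whichever button is pressed, so the transitions share a blended expectation and look more alike. The correlation fits hippocampal retrieval shaping visual expectations, with stronger learners showing more of both effects, although it does not establish the direction of influence or a direct interaction.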